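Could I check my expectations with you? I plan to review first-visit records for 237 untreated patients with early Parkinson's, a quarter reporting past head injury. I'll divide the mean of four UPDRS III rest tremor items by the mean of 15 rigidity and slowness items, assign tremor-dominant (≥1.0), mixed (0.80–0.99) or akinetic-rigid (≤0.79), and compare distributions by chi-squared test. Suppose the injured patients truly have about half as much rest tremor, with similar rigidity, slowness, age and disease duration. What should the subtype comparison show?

Halving rest tremor while leaving rigidity and slowness alone roughly halves each patient's ratio. An injured patient would therefore need a ratio that would otherwise have been about 2.0 to remain tremor-dominant, and anyone who would have been below about 1.6 becomes akinetic-rigid.

Your choice of items and cut-offs could matter, since a scheme including action tremor or gait would classify some people differently. But your numerator measures exactly what you suppose has changed, so the direction is secure. The cut-offs would hide the shift only if nearly everyone were already akinetic-rigid. Early rest tremor often affects just one or two limbs, so that class will probably be the largest, but early rigidity and slowness scores are also low and asymmetric, which should leave a reasonable minority above 0.8.

As a rough illustration, if 70% of about 178 uninjured patients and 90% of about 59 injured patients were akinetic-rigid, chi-squared would usually detect the difference. The narrow mixed band may give an expected count below five, in which case use an exact test.

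You should see fewer tremor-dominant and more akinetic-rigid patients in the injured group, probably significantly so, with few mixed cases in either. Report the numerator and denominator scores alongside the subtypes, because the akinetic-rigid excess would reflect less tremor, with no worsening of rigidity or slowness.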